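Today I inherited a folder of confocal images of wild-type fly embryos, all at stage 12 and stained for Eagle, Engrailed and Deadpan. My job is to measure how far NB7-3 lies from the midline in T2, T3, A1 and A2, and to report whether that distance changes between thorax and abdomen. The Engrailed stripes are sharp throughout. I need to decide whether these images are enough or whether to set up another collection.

Could I be matching different cells across regions? That happens with NB3-3, because the thorax has a fifth Eagle-positive neuroblast, the proposed NB3-4, in its expected spot. For that job I would need Msh, to find NB3-3 as the negative cell lateral to the positive one.

But both of those lack Engrailed, and my target is inside the Engrailed stripe. There the Eagle-positive precursors are just NB6-4 and NB7-3 in either region. These images will do. I will take the more posterior of that pair as NB7-3, as usual, and start measuring.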